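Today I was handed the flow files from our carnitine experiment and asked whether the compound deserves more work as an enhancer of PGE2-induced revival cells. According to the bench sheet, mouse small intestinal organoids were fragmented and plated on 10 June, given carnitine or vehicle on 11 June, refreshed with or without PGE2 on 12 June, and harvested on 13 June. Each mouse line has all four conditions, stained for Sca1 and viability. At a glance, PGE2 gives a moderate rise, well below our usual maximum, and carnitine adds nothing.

Before trusting a negative here, I want to know how old the cultures were at first exposure. These organoids have a burst of YAP activity over roughly their first three days. When dosing starts after that, a compound that only sustains YAP can be overlooked, and the PGE2 wells will still look fine. Here, plating was on the 10th and carnitine went in on the 11th. That is Day 1, so it was present during the burst. The schedule is sound, and I can do the ordinary analysis.

First I'll gate single, live cells and apply a consistent Sca1 threshold across conditions. That gives me four percentages for each mouse line. All the wells were plated and collected together, so the vehicle sample already carries the appropriate background from passaging.

Next I'll confirm that PGE2 exceeds vehicle in each line. The rise looks moderate, which leaves room to see an increase. I'll also compare dead-cell fractions using the viability stain, since that tells me more about toxicity than any remarks on budding would.

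Then I'll work out (carnitine plus PGE2 − PGE2 alone) − (carnitine alone − vehicle) separately for each line. Replicate wells get averaged within a line, because the mouse is the biological replicate. I'll plot the individual values with their mean and confidence interval.

If the values turn out to be reliably positive, the effect is more than additive, and I'll ask for Clu expression to confirm it. If they scatter widely, I'll say the experiment is too imprecise to decide. If they sit tightly around zero, as my first look suggests, I'll write that carnitine added on Day 1 did not enhance PGE2-induced Sca1+ cells at the concentration tested. In that case I'll recommend lowering its priority, with no repeat on a different schedule.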